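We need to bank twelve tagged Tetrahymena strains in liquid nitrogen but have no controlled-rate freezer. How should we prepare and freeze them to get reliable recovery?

A Mr. Frosty or CoolCell in a −80 °C freezer works well, cooling at about 1 °C per minute.

Grow 50 ml of each strain to log phase, wash into 10 mM Tris, pH 7.5, and starve in a roomy flask for two to three days at 30 °C, since starved cells survive much better. Concentrate to 0.5 ml and add 2 ml of 10% DMSO in Tris (8% final). Dispense 0.3 ml per vial, leave for 30 minutes at room temperature, freeze overnight, then transfer to nitrogen.

Thaw quickly in a 42 °C bath and immediately dilute into 10 ml of SPP at 30 °C, withholding selection until they're growing.

Try two strains first, and keep every culture going until a test vial has recovered with its tag intact.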